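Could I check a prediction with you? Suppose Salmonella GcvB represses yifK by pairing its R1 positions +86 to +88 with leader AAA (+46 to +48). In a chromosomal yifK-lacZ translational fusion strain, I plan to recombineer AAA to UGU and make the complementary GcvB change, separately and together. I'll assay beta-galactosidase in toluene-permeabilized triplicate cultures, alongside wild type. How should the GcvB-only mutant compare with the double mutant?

Let's draw the four strains. In wild type, GcvB's UUU pairs with the leader's AAA and keeps expression low. Changing GcvB alone to ACA puts mismatches in that helix, as does changing the leader alone to UGU. When we combine them, ACA faces UGU and we recover three Watson-Crick pairs, one now G-C.

Could we simply be breaking GcvB? The substitution would have to misfold or destabilise it enough to remove much of its activity. R1 is a largely single-stranded region, and we leave the terminator and its Hfq-binding tail intact, so that is unlikely. Our design also tests it: the double mutant carries the same altered GcvB, and a generally dead RNA could not restore repression there.

We should also ask whether UGU changes translation by itself, since the C/A-rich sequences that GcvB targets can act as translational enhancers. That could shift the absolute activities, but weakening an enhancer would lower the double mutant further, preserving the expected order. We can allow for it by comparing the double with the leader-only mutant, which makes the same mRNA.

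So we expect the GcvB-only mutant to give clearly higher beta-galactosidase activity than the double mutant. It should be derepressed, perhaps only partly because the rest of R1 can still pair, while the double should return towards the low wild-type level. If the double also falls below the leader-only mutant, we have good evidence for direct pairing at these positions.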